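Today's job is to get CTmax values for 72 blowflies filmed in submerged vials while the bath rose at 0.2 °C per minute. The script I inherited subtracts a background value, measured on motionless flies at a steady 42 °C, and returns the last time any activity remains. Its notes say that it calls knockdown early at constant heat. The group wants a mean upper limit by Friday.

I am tempted to call these values conservative, but overestimation is likelier. Warming water may produce bubbles or flicker that the static threshold lets through, and one false detection after coma overrides any missed twitches. Error equals ramp rate times timing error, so ten minutes late would add 2 °C.

Evidence for this is thin, so I will check our rig. I will reset the threshold using dead flies taken through the whole ramp, watch endpoints that fall long after activity collapses, and calculate automated minus manual CTmax for a subset. Until then, the values are only relative.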